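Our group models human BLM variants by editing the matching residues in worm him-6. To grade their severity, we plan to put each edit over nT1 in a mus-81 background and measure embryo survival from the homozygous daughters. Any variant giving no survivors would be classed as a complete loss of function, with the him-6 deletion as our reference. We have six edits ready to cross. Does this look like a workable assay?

Change the crosses before you start, because your reference point depends on the balancer. With him-6 function lost, mus-81 doubles from nT1 parents give no survivors, whereas those from hT2 parents give roughly 15–20%. Your scale could therefore exaggerate severity, however many embryos you score.

Outcross each mutation at least four times. Make every edit, and the deletion, homozygous with mus-81 over GFP-marked hT2, and freeze the strains early. Pick non-green L4 daughters of green mothers and measure the fraction of their eggs that hatch, using that generation only. Compare each value with the deletion double and with the product of the two corresponding single-mutant viabilities.

Check the reference by propagating it without a balancer, genotyping the survivors and testing a second allele. The evidence for this unexplained difference is limited, and it may not extend to missense edits. If any variant gives zero, recover it again from unbalanced heterozygotes before calling the combination lethal, and name the route beside every result.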